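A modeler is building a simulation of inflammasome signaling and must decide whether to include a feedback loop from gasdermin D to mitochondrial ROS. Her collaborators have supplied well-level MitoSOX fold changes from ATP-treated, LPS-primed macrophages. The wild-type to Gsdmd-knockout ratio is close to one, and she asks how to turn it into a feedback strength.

These genotypes rupture at different rates. Since fluorescence equals retained cells times brightness per cell, her ratio equals relative retention times relative brightness. Half the retention and twice the brightness give one, wrongly erasing the loop.

Isolating brightness requires equal retention with gasdermin pores still active, which glycine can provide. She should request repeats with and without 5 mM glycine, maintained from one hour before ATP through reading. Once lactate dehydrogenase release and cell counts match between genotypes, the retention factor approaches one. She should fit the feedback to that protected ratio.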